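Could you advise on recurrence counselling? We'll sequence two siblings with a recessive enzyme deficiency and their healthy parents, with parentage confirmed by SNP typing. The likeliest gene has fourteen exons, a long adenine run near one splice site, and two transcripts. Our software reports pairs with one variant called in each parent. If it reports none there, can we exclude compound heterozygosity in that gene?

Nonpaternity would be most people's first thought, but your typing deals with it. I'd look instead at how the software eliminates candidates on one compulsory indicator. Real cases that lack the indicator vanish together with the false ones. Plant biologists lose good root DNA this way, rejecting it on optical purity when a trial PCR would work.

Your indicator is the parental call, which could fail beside that adenine run. Both children might carry both variants while you wrongly cleared the gene, costing the parents a prenatal test.

So you couldn't exclude it. List the rare heterozygous variants that the children share, keep all genes with at least two, and only then use the parents to rank and phase. If a variant is called in neither, inspect their reads, whatever the genotype quality. A missed call, an artifact and parental mosaicism imply different advice, so confirm the variants and their segregation by Sanger sequencing before counselling.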